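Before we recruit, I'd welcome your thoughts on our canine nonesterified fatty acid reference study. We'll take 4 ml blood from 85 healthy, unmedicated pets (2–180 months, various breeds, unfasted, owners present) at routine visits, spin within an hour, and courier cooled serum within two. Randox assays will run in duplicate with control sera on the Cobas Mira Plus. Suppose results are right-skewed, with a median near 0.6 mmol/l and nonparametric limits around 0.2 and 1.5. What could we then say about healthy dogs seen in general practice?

My first thought is the lack of fasting. Insulin after a meal suppresses fatty acid release, so recently fed dogs will tend to sit low and those that missed breakfast higher. Would that make the interval wrong? It would if you meant it for fasted patients, but you're describing dogs as they arrive in general practice, and their meal times vary in just this way. That spread belongs in the interval.

Prompt separation and cooling should keep lipolysis in the tube small, and right skew is natural for this analyte, so nonparametric limits make sense. With 85 dogs, each limit rests on the outermost two or three values, so give bootstrap 90% confidence intervals and expect the upper one to be wider.

I'd go ahead. You could say that about 95% of healthy, unmedicated dogs sampled at routine visits without required fasting have concentrations of roughly 0.2 to 1.5 mmol/l by this method, with 0.6 being typical. That is a usable reference interval for patients sampled the same way.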